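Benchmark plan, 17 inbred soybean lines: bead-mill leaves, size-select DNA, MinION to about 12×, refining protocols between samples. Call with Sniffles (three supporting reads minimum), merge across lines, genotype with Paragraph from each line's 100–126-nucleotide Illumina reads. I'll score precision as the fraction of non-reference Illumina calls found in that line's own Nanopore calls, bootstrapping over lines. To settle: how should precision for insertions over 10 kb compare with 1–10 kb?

The first expectation is similar precision in both classes. Paragraph relies largely on reads crossing insertion junctions, and a 15 kb insertion has the same two junctions as a 3 kb one.

However, my score also depends on Nanopore finding the insertion in that particular line. Sniffles generally needs reads spanning the whole insertion plus flanks. Bead milling shears DNA, size selection cannot restore length, and changing protocols will give some lines longer reads than others. As a rough illustration, if only a fifth of the 12× coverage spans a long insertion, I get two or three reads and miss the threshold over half the time. Shorter insertions will clear it much more often.

A long insertion discovered in a good library will therefore enter the merged set, be correctly genotyped in another carrier, and be scored false there. Bootstrapping won't remove that bias.

I expect lower measured precision above 10 kb, even if genotyping is equally accurate. I'll stratify by read length and check disputed calls against junction-crossing Nanopore reads.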